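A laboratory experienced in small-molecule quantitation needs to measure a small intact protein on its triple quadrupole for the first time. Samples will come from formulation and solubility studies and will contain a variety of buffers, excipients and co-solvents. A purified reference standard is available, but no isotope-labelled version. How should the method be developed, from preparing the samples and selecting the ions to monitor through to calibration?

The best starting point is dilution followed by reversed-phase LC-MS on a few charge states, with a related protein as internal standard. Formulation samples are usually concentrated enough that dilution removes most matrix effects.

- For solubility samples, centrifuge first and sample the supernatant, since filters can adsorb protein. Dilute everything, ideally 100-fold or more, into one diluent, such as 20% acetonitrile with 0.1% formic acid. Use low-binding plastics, adding about 50 µg/mL of a chromatographically resolved carrier protein if recovery is poor.
- Use a 300 Å C4 column at 50 to 60 °C, with roughly 20 to 60% acetonitrile in 0.1% formic acid over five to ten minutes. Divert salts to waste and check where polysorbates and PEG elute, as they suppress strongly.
- Obtain a full scan and choose three strong charge states within the quadrupole's range, calculated from average mass. Intact proteins often fragment poorly, so compare selected ion monitoring, or precursor-to-precursor transitions at low collision energy, with true MRM. Use MRM if a strong fragment exists.
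- Sum those charge states and track their ratios. Co-solvents and additives can shift the envelope, which would make a single ion misreport concentration. Dilution and the column should remove DMSO, but if you infuse samples directly, roughly 5 to 15% can lower the charge in a heated source, even for acid-unfolded protein. This does not hold on every setup, so check a full scan at the actual DMSO concentration before choosing ions.
- Add the internal standard during dilution. A species variant or close analogue that elutes nearby works best, although it will not fully correct suppression.
- Prepare six to eight standards in the same diluent, initially spanning 0.1 to 10 µg/mL, with 1/x² weighting. Correct for the reference material's protein content, because powder includes water and counter-ions.

Spike each formulation at low and high levels, aiming for recovery within 15% or tighter if the study requires it, and check carryover and autosampler stability. If a matrix fails, dilute further, then try matrix-matched standards or standard addition.

Unit resolution will not distinguish deamidated protein, so stability work needs chromatographic separation. Digestion to a surrogate peptide helps when sensitivity is inadequate, while UV at 214 or 280 nm is often more precise for concentrated samples.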